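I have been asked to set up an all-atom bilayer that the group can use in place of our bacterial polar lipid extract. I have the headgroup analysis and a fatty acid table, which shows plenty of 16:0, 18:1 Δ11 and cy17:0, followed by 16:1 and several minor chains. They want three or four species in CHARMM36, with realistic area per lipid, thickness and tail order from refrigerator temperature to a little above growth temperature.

My first thought is to take the commonest lipids, but that could make the bilayer too ordered, especially in the cold. Palmitoyl at every sn-1 position locks me into 50% saturated chains, whatever the extract contains. Even with saturation corrected, dropping minor chains loses the variety in length and kink position that hinders packing. A kink nearer mid-chain disrupts packing more and can make up for that loss. So here is what I need to do.

1. I will sort every measured chain, however rare, into saturated, unsaturated or cyclopropanated.
2. I will match those fractions and the headgroups together. Each class fraction is Σxᵢnᵢ/ΣxᵢNᵢ, with xᵢ the mole fraction, nᵢ the lipid's chains in that class and Nᵢ its total chains, four for cardiolipin. One lipid may need two kinked tails.
3. I will use oleoyl, 18:1 cis-Δ9, in place of native Δ11, and cy17:0 cis-9,10 for the cyclopropanated class.
4. I will start from an E. coli recipe: 72% POPE, 23% PG with two cy17:0 chains, and 5% cardiolipin with one cy17:0, two 16:0 and one oleoyl. That gives 39% saturated, 37% unsaturated and 24% cyclopropanated chains, which I will adjust to our table.
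5. I will simulate this and the full composition at several temperatures, with microsecond replicates at the coldest, comparing values and slopes of area, thickness and trans dihedral fraction. A bend at the cold end signals ordering, and about 65% trans at 277 K suggests partial gel. Up to roughly 0.02 nm of excess thickness in the cold is expected.

I cannot skip that check, because the support comes from simulations, some unreplicated, and other labs' results are mixed. For permeability, compressibility or lipid sorting around proteins, I will recommend the full composition. I also won't carry the swap into Martini 3, where it overshoots the area.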